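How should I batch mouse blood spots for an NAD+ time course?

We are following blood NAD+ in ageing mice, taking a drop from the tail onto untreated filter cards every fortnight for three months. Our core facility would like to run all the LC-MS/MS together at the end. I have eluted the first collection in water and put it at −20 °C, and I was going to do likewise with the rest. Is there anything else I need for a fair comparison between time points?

Most people would freeze everything as you have and rely on a single run with fresh standards to make the samples comparable. That deals with differences between runs, but it misses changes inside the tubes.

With human blood, NAD+ declines on the dry card, whereas water eluates from untreated cards can climb to double or nearly triple their starting level over a couple of months at −20 °C. Enzymes that outlast drying probably produce it from related metabolites. Your earliest samples will wait longest, so a gain could masquerade as a decline with age, and a high value would not show that a mouse had plenty.

Here is what I would do.

1. Above all, stop enzyme activity before anything enters the freezer. Elute with water containing labelled internal standard, then immediately add 100 µL acetonitrile for every 50 µL of eluate. Leave extracts in water only when they will be measured straight away. Treat a red eluate as a sign that proteins have come off the paper.
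2. Preferably move the whole series to guanidinium-coated cards, which also prevent the increase. Keep them cold and extract after a short, consistent interval, because a month in the fridge still costs around 20%.
3. Run one stability check for cards and another for extracts, covering your longest delays. Include several mice, some with low NAD+. Work out 100 × stored concentration / initial concentration, and reject conditions outside limits such as 85–115%.
4. Split some bleeds between your full card procedure and immediate extraction of liquid blood, and confirm agreement, particularly at the low end.
5. Replace your first time point, using spare spots with validated storage or a new baseline. Late additions of solvent or standard cannot undo any change, and no single divisor is reliable.

The human evidence is slim, and I cannot tell you the size or speed of the effect in mice or at −80 °C. Your stability checks will show what applies to your samples.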